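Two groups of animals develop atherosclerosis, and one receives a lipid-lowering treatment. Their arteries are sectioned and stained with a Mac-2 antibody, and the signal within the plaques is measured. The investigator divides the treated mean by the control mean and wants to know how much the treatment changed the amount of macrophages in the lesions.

A macrophage contributes to this signal only if it carries detectable galectin-3, the Mac-2 antigen. Let M be macrophage content and f the share that does. The signal S is then roughly proportional to f × M, which gives:

M(treated)/M(control) ≈ [S(treated)/S(control)] × [f(control)/f(treated)].

The investigator's ratio answers the question only when the last factor equals one. However, f falls as plaques advance and rises with statins or cholesterol withdrawal. If treatment were to double f while halving M, the signal would not move at all.

One measurement cannot fix two unknowns, so M must be measured directly with CD68, or RAM11 in rabbits. Co-stain for galectin-3 and nuclei, and count whole plaques in three to five sections per animal. Obtain each animal's f by dividing double-positive cells by all cells bearing the broader marker. Report M as content and f separately as phenotype.

Because stained areas and cell counts differ, the equation serves only to check the direct result, and its values of f must come from these same animals.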